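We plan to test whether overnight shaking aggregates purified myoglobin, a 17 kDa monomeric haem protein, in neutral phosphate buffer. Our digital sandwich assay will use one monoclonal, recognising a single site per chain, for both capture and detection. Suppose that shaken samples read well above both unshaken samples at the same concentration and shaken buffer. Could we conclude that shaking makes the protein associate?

Best answer: Your assay reports particles that bear an epitope more than once, so ask whether anything normal fits that description. Proteins that naturally assemble from identical subunits can give signal while perfectly healthy. This is probably why a same-antibody assay for p53 aggregates reads high in control plasma, since native p53 forms dimers and tetramers.

That problem requires a native oligomer, and myoglobin is a monomer. Once a bead holds a lone molecule, its only epitope is occupied and the detector has nowhere to bind. Extra signal therefore points to chains that have joined together.

So yes, that result would support association caused by shaking, into species of two or more chains. A same-antibody pair is a reasonable design for a normally monomeric protein. Run it as planned, and report the shaken samples against the unshaken ones.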